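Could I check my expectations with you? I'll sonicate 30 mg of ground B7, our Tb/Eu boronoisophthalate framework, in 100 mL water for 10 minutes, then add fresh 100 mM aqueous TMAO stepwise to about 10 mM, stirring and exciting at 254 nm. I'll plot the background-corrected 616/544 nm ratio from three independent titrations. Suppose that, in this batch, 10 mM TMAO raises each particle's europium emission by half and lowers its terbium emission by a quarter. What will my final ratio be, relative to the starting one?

I'll start with the volumes. Reaching 10 mM from a 100 mM stock takes about 11 mL, which lowers the particle concentration by 10%. Could that shift the ratio by itself? Both bands come from the same particles, so dilution scales them together, and terbium-to-europium transfer depends on distances inside the framework, which added water doesn't alter. Changes in how much 254 nm light penetrates the suspension also affect both bands essentially equally. A little extra dissolution is conceivable, but 11% more water around particles already sonicated in water is very unlikely to rival the response you describe.

I also check whether the TMAO could be depleted. You add about 1.1 mmol against roughly 0.1 mmol of boronic acid groups at most, so it ends in large excess. Any saturation of those sites is already included in your supposed per-particle changes.

Your final 616/544 nm ratio should therefore be 1.5/0.75, or about twice the starting value. After dilution, the background-corrected europium and terbium signals would be roughly 1.35 and 0.68 times their initial values, which gives the same doubling.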